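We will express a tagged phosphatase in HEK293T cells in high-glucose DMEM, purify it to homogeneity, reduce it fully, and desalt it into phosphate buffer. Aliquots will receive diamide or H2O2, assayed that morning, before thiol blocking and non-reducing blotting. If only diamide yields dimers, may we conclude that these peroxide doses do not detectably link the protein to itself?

Most reviewers would suspect spent peroxide, but the same-day assay answers that. More interesting is the rich diet preceding a negative result, since earlier feeding can shape a later response. In intact HEK293T cells, high-glucose culture hides peroxide-induced p53 complexes even during exposure in buffer, probably because the cells remain well equipped to reduce disulfides.

That requires cellular machinery to be present during exposure. Here purification removes the enzymes and metabolites, and full reduction resets the protein's thiols. I therefore see no reason to change the growth medium. Proceed as written, and state the conclusion for the purified protein at the doses and times used.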